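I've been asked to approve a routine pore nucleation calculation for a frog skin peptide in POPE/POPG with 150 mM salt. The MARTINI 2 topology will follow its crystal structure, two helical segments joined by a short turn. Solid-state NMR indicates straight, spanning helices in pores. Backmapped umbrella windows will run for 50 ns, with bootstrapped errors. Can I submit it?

All my uncertainty would come from resampling a single model. Whatever was decided in building that model contributes nothing to the error bar, however much it moves the answer. Tests for weak interbreeding between species have this trouble: decisive support can disappear when more species are included, possibly because some of the inputs are poorly estimated.

My equivalent of the species list is that turn. MARTINI will leave it flexible, and hinged peptides can lodge in pores as U shapes that persist through backmapping. The free energy can then come out tens of kJ/mol too high while appearing settled, and I would underrate this peptide. That's only a suspicion here, as the evidence comes from another peptide and other labs' findings are mixed.

Given the NMR, I'll assign the whole chain as helical before submitting. It will be free to bend once it is atomistic. To test my suspicion, I'll also prepare a hinged set, tally bent and spanning peptides before and after backmapping, and report the profiles separately.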